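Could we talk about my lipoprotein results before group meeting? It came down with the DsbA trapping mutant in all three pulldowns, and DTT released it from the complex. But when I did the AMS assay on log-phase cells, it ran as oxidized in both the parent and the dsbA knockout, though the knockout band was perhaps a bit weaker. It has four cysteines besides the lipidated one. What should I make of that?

My best bet is that it is a real DsbA substrate whose reduced form never accumulates. Three DTT-sensitive captures are good evidence for a mixed disulfide, and AMS only shows the protein that survives. The weaker knockout band would fit degradation, although you need to quantify it before leaning on it.

The surviving protein is probably oxidized by something else when DsbA is missing. In shaken cultures, oxygen appears to be enough for some substrates. Cystine in LB can also do this, and a long-lived protein has time to catch up. Alternatively, the assay may be missing a shift. If only one of two possible disulfides needs DsbA, AMS adds just 1 kDa or so. Finally, the trapping mutant may capture a protein that normally has little need for DsbA.

I would start by blotting parent, knockout and complemented strain, grown in triplicate in cystine-free minimal medium and quenched directly in 10% TCA. Alongside the flasks, grow them from a thin inoculum in completely filled screw-cap tubes to limit oxygen, and quench immediately on opening. Normalize to total protein, and include a sample reduced with DTT, reprecipitated and then treated with AMS. If that standard barely shifts, switch to 2 kDa PEG-maleimide. Run reducing lanes too, since disulfide-linked aggregates can drain the monomer band and mimic degradation.

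A reduced band appearing only in the knockout, in minimal medium or once oxygen is limited, points to background oxidation in your original cultures. Less total protein, restored by complementation, suggests degradation, provided the transcript has not fallen too. If it is still ambiguous, induce a tagged copy for about five minutes, add chloramphenicol and sample over half an hour. That can reveal slow oxidation or loss of the reduced form. With four cysteines, it is also worth testing a dsbC mutant and any activity you can measure, because wrongly paired disulfides also run as oxidized. If abundance, kinetics and function are all normal, I would conclude that it does not need DsbA under these conditions.

For group meeting, I would say that it reproducibly forms a DTT-sensitive complex with the DsbA trap and is a likely substrate, but dependence on DsbA has not yet been shown.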